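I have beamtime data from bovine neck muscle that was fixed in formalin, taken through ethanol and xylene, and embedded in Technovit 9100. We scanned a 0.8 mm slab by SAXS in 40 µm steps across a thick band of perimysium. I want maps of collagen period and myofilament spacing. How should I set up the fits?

Plan around the muscle peaks, because collagen, however tough, can lose every peak in this resin. Native windows will miss the shrunken lattice, so divide native positions by 0.7, starting near 0.25 and 0.43 nm⁻¹. Evidence for that factor is slim, so refine it on summed equatorial profiles before fitting two broad Gaussians plus background per pixel. Report d = 2π/q as changed by processing.

Fit collagen only if meridional sums show orders of a 64–67 nm repeat. Their absence does not mean collagen is missing, but its period would then require another sample, preferably given only formalin.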